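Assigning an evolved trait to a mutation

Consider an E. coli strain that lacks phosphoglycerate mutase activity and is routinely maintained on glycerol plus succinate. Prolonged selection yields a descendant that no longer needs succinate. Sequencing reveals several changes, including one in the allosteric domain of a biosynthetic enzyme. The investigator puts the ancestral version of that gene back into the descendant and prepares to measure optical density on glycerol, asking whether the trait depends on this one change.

Prepare the inoculum without the test substrate. Many mutations can disrupt allosteric control, and glycerol can enrich such replacements even in supplemented medium. They survive washing and make the revertant appear able to grow.

Instead, raise both strains from several separate colonies on xylose plus succinate, which still feeds both sides of the block. Wash, transfer to glycerol, and follow each culture for five days or longer. Necessity is supported when the parent grows and demonstrably viable revertants do not. Xylose is not proven for every background, so check it against other substitutes for the least escape.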